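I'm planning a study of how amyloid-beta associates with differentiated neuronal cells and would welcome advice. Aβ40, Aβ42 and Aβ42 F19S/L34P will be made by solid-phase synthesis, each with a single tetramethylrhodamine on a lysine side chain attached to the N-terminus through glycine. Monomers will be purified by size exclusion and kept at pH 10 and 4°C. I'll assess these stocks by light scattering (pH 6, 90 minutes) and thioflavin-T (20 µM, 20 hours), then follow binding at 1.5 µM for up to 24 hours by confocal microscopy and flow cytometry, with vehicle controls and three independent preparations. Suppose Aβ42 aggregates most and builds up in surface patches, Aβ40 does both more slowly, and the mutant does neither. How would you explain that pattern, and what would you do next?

My first question is whether the dye could create this pattern. Tetramethylrhodamine is bulky, can stack with itself and may shift aggregation rates. But it sits on a linker at the flexible N-terminus, away from the hydrophobic segments that drive assembly, and all three peptides carry it. If dye stickiness dominated, I would expect the mutant to aggregate and coat cells too. To reverse the ranking, the label would have to override both Aβ42's extra hydrophobic residues and two strongly disruptive substitutions. Modest changes in rate are much likelier.

I also wonder how well the solution assays represent the cultures. Both pH 6, near the isoelectric point, and a concentration of 20 µM favour aggregation relative to 1.5 µM in medium. That limits comparisons of timing, but I see little reason for it to change the order.

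I would therefore explain the pattern as aggregation propensity driving stable cell association. Aβ42 nucleates readily, Aβ40 does so more slowly, and F19S/L34P disrupts the hydrophobic packing needed for assembly. Assemblies can make many weak membrane contacts and stay attached, while monomers wash away. The data would not yet tell me whether assemblies form in the medium or grow on the surface.

Next, I would compare fresh monomer with preformed oligomers and fibrils, and with peptide aged in cell-free medium. Faster binding without a lag would support assembly as the limiting step. I would use time-lapse imaging to follow patch growth, an impermeant quencher to separate surface from internalized signal, and mostly unlabelled mixtures to refine the rates.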